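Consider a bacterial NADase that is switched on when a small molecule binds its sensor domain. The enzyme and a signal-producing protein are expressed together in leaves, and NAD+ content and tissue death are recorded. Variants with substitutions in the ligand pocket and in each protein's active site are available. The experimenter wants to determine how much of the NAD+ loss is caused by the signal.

The usual approach compares wild type with a pocket mutant, both with producer, and attributes the difference to signal. Its flaw is the assumption that the mutation leaves basal activity unchanged.

At equal protein levels, write wild-type activity as B + S, where B is basal and S is signal-induced. Write mutant activity as B′ + S′. The difference is (B − B′) + (S − S′), which reduces to S when B′ = B and S′ = 0. If the sensor also restrains the enzyme, B′ can greatly exceed B, shrinking or reversing the difference. Remaining NAD+ falls as activity rises, though not proportionally, so use it to rank activities. The design follows from these terms.

1. To compare B′ with B, the decisive test, express each enzyme without producer in eds1 leaves. Bracket the range with empty vector, catalytically dead enzyme and a constitutive NADase.
2. To expose S and S′, repeat with active producer and its catalytic-glutamate mutant. This contrast, using wild-type enzyme, establishes signal dependence.
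3. To equalize delivery, use an Agrobacterium OD600 of 0.4 per construct, balanced to 0.8 with empty vector. Dilute the producer until it neither depletes nor kills alone, below 0.01 if necessary.
4. To capture depletion before collapse, measure NAD+ near 40 hours. Follow leakage from day three and score death on days five to six.
5. At comparable protein levels, B′ > B means autoactivity. Simple signal blindness requires no rise in B′ and no detectable S′. Near the assay floor S′ is invisible, so reduce expression first.
6. To confirm that catalysis is responsible, combine pocket and catalytic mutations. Depletion and death should vanish.

Raised B′ is known for Bacillus cereus ThsA overexpressed in Nicotiana benthamiana, so other pairings need their own test. It might also reflect sensitivity to plant metabolites, which assaying purified enzyme with and without leaf extract could help reveal.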